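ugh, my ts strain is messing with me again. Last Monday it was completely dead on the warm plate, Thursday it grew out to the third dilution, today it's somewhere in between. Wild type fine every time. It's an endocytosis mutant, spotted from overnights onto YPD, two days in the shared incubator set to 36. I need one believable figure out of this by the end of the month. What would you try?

I'd suspect the shared incubator, since a degree of drift near a ts cutoff can do this while wild type looks fine. Variable overnights come second, because stationary cells tolerate heat better.

- Borrow a quiet incubator and put a logger beside your plates. Try a measured 35, 36 and 37°C, with a 25°C control.
- Regrow overnights to mid-log at 25°C, match them to OD600 0.2 and spot fivefold dilutions.
- Use one batch of prewarmed plates, unstacked, with wild type on each, and image at 48 hours.

Spot an overnight alongside once to see whether culture age matters. If you get scattered big colonies, suspect suppressors and restreak from the freezer. Then repeat with three independent colonies at a temperature safely past the cutoff, and you have your figure.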